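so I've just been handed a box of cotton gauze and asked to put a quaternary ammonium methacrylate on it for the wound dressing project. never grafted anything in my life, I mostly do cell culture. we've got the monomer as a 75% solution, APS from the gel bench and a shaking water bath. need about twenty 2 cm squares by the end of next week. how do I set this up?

You can do this in one tube by heating the gauze with monomer and APS. Cut about 30 squares, slightly oversize because they fray. Simmer them in 1% sodium carbonate for 30 minutes, rinse, dry at 60 °C and weigh them together. Try five first.

Wearing gloves and goggles, dilute 12 mL of monomer stock to 45 mL with boiled, cooled deionised water, giving roughly 20%. Dissolve 0.2 g of solid APS in it and add the gauze. Use a capped 50 mL tube, since oxygen stalls the reaction, and shake gently at 65 to 70 °C for three hours. You don't need TEMED. Run a control without APS.

Wash in several changes of warm water, then 1 M sodium chloride, then water overnight. Be thorough, because leftover monomer and free polymer can kill cells and give false antibacterial results. Dry and reweigh, expecting a gain of perhaps a few percent.

The easiest check is to soak a spare square in dilute bromophenol blue and rinse well. Grafted gauze stays blue while the control washes nearly clean. If both are pale, repeat with fresh APS and twice the monomer. If the liquid gels, halve the monomer.

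Allow two days per round, which leaves time for a retry before the main batch.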